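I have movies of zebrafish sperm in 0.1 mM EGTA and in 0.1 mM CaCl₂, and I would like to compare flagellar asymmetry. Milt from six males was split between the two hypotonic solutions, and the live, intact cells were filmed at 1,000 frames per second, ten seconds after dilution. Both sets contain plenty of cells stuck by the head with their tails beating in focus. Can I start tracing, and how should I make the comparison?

Yes, you can start tracing. Calcium comparisons need an ATP titration when sperm are demembranated and powered by ATP in the bath, because a concentration that works in EGTA can leave calcium samples motionless. Your cells are intact and supply their own ATP, so that problem does not arise.

Select cells by the same rules in both solutions, ideally with the labels hidden. For each flagellum, trace at least five frames covering one full beat. Pool the tangent angles and regress them on distance along the tail, using θ(s) = κs + b. The absolute slope, |κ|, is that cell's asymmetry. Check that the residuals swing evenly around zero, and examine regions of the tail separately if they are skewed.

Average the values for each male in each solution, then compare the six pairs and give the mean difference with a confidence interval. Include beat frequency and the fraction moving. Describe the outcome as an effect of external calcium, since the membrane separates your solution from the axoneme.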